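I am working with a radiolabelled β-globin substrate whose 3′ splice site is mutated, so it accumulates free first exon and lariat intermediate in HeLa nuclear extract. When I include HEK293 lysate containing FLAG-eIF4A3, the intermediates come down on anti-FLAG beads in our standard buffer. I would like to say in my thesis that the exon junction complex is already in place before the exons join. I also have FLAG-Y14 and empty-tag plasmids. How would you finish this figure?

RNA can accompany eIF4A3 for two reasons: the protein is clamped onto it, or the protein is loosely associated with the surrounding splicing complex. Your band could reflect either. Adding 1% Empigen BB separates them, because it removes the loose association and leaves the eIF4A3–MAGOH–Y14 clamp intact. You need no UV step, even for the indirectly bound Y14.

First, transcribe normal and mutant β-globin, each with either the full first exon or one trimmed to about 15 nucleotides. The trimmed exon cannot accommodate a complex 20–24 nucleotides upstream of the junction. Make an intronless control too.

Next, splice for roughly two hours with FLAG-eIF4A3, FLAG-Y14 or empty-tag lysate already present, as subunits added afterwards scarcely enter finished complexes.

Then halve the reactions. Bind and wash one set in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. Handle the second identically, with 1% Empigen in the binding mixture and all washes.

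Finally, treat with proteinase K, extract, and resolve the RNA alongside 12% of the input. Subtract the empty-tag signal from each band, divide by its input signal and multiply by 0.12.

Your claim is supported if both baits retain full-exon stalled RNA in Empigen, as they should normal mRNA. The decisive control is the trimmed, stalled RNA, which should come down with eIF4A3 alone and disappear in Empigen. Trimmed spliced RNA and the intronless control should be near background even in mild buffer.

Report yields in both buffers, since resistance has been described only qualitatively, for one substrate family in human extracts. Describe the outcome as stable assembly, which does not establish direct contact between bait and RNA. Mutant baits, BTZ and UPF3b would each need their own validation.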